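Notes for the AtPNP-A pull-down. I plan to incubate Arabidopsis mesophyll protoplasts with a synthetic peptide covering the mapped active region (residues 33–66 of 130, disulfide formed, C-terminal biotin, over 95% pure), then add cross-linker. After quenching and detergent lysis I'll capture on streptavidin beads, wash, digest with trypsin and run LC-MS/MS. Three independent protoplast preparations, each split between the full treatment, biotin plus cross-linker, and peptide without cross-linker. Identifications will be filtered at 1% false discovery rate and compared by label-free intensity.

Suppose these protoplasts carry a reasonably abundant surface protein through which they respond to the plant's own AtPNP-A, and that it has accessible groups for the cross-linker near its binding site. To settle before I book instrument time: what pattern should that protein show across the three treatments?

Let's follow our protein through each tube. In the full treatment it binds the peptide, becomes covalently attached, and carries the biotin through lysis and washing. With biotin plus cross-linker it may be linked to its neighbours, but nothing directs a tag to it. With peptide alone it binds, but reaches the digest only if that non-covalent contact survives.

We should first ask whether a tagged 34-residue fragment finds the same protein as the natural ligand. To lose the signal, we would need most of the binding to depend on the missing residues, or the biotin to block the site. But we have kept the mapped active region and its disulfide, and the small tag sits at one end. Affinity may be somewhat lower, but complete failure is unlikely, and the peptide's free amino terminus offers a handle for an ordinary amine-reactive cross-linker.

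Next, could cross-linking hide the protein from the search? Linked tryptic peptides will be missed, but we would have to modify much of the sequence to lose the identification. A reasonably abundant protein should still supply plenty of unmodified peptides.

Finally, could the complex survive without cross-linker? That requires dissociation to be slow compared with detergent lysis, capture and washing. A very tight interaction might manage it, but a short peptide will more likely let go, leaving partial recovery at most.

So we expect the protein to be clearly most intense in the full treatment in all three preparations, absent or at bead background with biotin plus cross-linker, and absent or much weaker with peptide alone. Some recovery with peptide alone would be consistent with tight binding and should not disqualify it. The design should reveal the protein you describe, so we can book the instrument time.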